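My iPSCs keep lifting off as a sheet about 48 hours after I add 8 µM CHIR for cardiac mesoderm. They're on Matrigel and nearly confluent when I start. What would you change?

I'd lower the CHIR first. Lifting at 48 hours usually means the dose is too harsh for the line, so try 4, 5, 6 and 7 µM for 48 hours alongside your current condition. If lower doses give poor differentiation, try 8 µM for just 24 hours, followed by basal medium or 1 to 2 µM until you add the Wnt inhibitor.

The next suspect is density, since an overcrowded sheet pulls away from the edges as the cells change state. Compare your usual confluence with 70 to 80%, seeding evenly as single cells two or three days ahead, with ROCK inhibitor for the first day only. Sparser cells often tolerate less CHIR, so test dose and density together in one 12-well plate. Use 2 mL per well, and replace it at 24 hours with the same dose if it turns yellow.

The third possibility is a weak coating. Take a fresh Matrigel aliquot, keep it cold while diluting, and try twice your usual concentration, for example 1:50 instead of 1:100. Coat for at least an hour at 37°C and don't let it dry.

To tell these apart, look at 24 and 36 hours and check the floating material with trypan blue. Some death is normal, but widespread rounding and mostly dead cells point to CHIR toxicity. A living sheet curling from the rim points to density or coating. If it lifts during the 48-hour medium change, remove the medium by pipette, leave a little behind, and add warm medium slowly down the wall.

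Carry the attached wells through to beating, around days 8 to 12, before choosing a condition, because the gentlest dose may not induce enough mesoderm. If everything still lifts, try laminin-521 and a fresh thaw of earlier passage cells. Once it works, freeze single-use aliquots of that CHIR stock, as the best dose can shift between lots.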